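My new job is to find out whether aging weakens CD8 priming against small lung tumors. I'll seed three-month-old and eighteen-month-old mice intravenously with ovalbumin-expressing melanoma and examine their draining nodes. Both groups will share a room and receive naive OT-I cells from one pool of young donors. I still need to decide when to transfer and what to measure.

The obvious worry is that old mice have fewer naive T cells, but I'm supplying the responders from a common young pool.

What matters more is that I'm comparing hosts through a condition I install artificially. Soon after any such installation, a difference between hosts may be a difference in how they react to the procedure. With a next-day transfer, I might measure how age affects the response to dying injected cells and report it as tumor surveillance. With only a later transfer, I might see poor function in old mice and miss that young ones have almost none to lose.

Even in young hosts, small established nodules can activate CD8 cells that then largely fail to make IFNγ. The node needn't be invaded, nor the tumor growing. Day 1 success probably comes from the injection. The literature is divided, so I need to verify this in our young mice first.

Then I'll transfer on day 7 at both ages, with day 1 positive controls and unchallenged recipients. I'll measure CD69 at 24 hours and, in separate mice, dye dilution and IFNγ at five days, comparing ages within each transfer day.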